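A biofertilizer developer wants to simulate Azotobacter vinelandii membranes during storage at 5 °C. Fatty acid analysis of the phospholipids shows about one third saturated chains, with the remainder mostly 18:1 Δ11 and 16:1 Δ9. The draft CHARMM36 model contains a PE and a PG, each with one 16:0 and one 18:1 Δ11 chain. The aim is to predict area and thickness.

Both proposed lipids carry palmitoyl. Fatty acid analysis pools chains, so saturation equals Σxᵢnᵢ/ΣxᵢNᵢ, with mole fractions xᵢ, saturated counts nᵢ and total counts Nᵢ. The draft gives one half. Reaching one third requires that a third of the lipids have two unsaturated chains.

Omitting 16:1 also removes irregularity, encouraging excessive order when cold. Replace Δ11 with oleoyl (18:1 Δ9), whose more central kink can compensate. This has not worked uniformly across labs, so check area, thickness and tail order against the full composition at several temperatures.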